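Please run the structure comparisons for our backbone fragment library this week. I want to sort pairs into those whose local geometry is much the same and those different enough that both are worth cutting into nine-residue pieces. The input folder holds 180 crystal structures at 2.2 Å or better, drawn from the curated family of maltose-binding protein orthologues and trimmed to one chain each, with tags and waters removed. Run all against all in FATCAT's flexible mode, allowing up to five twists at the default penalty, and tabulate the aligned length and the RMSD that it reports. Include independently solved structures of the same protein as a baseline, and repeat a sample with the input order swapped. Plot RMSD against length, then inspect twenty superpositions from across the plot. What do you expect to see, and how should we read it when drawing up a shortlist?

Maltose-binding protein closes around its ligand by moving two domains almost rigidly, so open and closed structures can differ by several ångströms while containing nearly the same nine-residue pieces. FATCAT's flexible mode should absorb most of that motion and report the RMSD after twisting. That would mislead me if I were classifying conformations, but it suits a fragment library well.

If two chains do offer substantially different fragments, their differing stretches must either stay aligned and raise the RMSD, or drop into gaps and shorten the alignment. I am plotting both, so either should show. Twists could conceal changes at a few junctions, and a lone altered turn could be diluted across some 370 residues. That risks losing a handful of fragments, but such a pair is still much the same for the purpose of choosing whole chains.

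Coordinate error should be small at 2.2 Å or better, and the independently solved structures will show its scale. Tags and extra chains are gone, and swapping the inputs tests order dependence. A modest hinge motion might not earn a twist and so inflate the RMSD, but that should be recognizable in the superpositions and would merely retain a spare structure.

I expect, with moderate confidence in the numbers, a dense group near full length and below about 1 Å, including many open and closed pairs, with more distant orthologues spreading towards shorter alignments and 1.5 to 3 Å.

I'll run it as specified. Pairs with nearly complete alignments and RMSDs within the same-protein baseline will contribute their better-resolved member, while pairs with clearly higher RMSDs or shorter alignments will keep both on the shortlist. The twenty superpositions will settle where that boundary falls.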